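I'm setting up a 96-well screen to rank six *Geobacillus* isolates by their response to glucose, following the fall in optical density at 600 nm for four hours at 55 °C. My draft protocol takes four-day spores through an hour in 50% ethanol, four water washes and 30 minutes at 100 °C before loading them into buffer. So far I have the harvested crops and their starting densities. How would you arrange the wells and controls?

Before arranging any wells, remove either the ethanol or the boiling from your routine protocol. Each activates *Geobacillus* spores, but ethanol followed by boiling can hold glucose germination to 5% or less despite the washes. Optical density falls as spores germinate, so you could end up ranking six flat traces by their noise.

The simplest revision is 50% ethanol for one hour at 25 °C, four water washes, and then the assay. Alternatively, clean with water alone, heat at 100 °C for 30 minutes, and chill on ice.

Few strains have been examined, so begin with pilot plates. For three independent crops per isolate, include spores given no treatment, ethanol, heat, and ethanol before heat. Pair every 100 mM glucose well with a buffer-only well. Because settling can also change the signal, check 100–150 spores by phase contrast at the start and finish, counting dark and grey ones as germinated.

Then run the ranking with one activation that works across your isolates, and state which you used.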